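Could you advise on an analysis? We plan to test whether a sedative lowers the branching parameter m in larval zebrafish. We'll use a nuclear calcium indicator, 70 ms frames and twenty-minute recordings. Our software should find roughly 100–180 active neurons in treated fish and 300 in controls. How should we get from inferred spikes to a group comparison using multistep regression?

Your treatment changes how much data enters the estimate. If a score responds to such a side difference, groups separate even when the intended property is equal. Fluorescence anisotropy has a similar problem: nucleic acids in lysate raise the binding signal without any target, probably through viscosity.

For you, the extra input is neuron count. Sedated fish could show a lower m with no change in propagation, which is just the result you hope for.

The estimator's tolerance of subsampling assumes randomly missed spikes. Following fixed cells and summing them into slow frames makes it underestimate m, badly below about 100 neurons. That figure comes from one model, so find your own.

For each stationary recording, refit many random subsets at several sizes. Before unblinding, select one count where m has levelled off, provisionally 125 or more, and average repeated draws there. Report how many fish each group loses, then see whether the difference holds at other counts, including one low enough to restore them.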